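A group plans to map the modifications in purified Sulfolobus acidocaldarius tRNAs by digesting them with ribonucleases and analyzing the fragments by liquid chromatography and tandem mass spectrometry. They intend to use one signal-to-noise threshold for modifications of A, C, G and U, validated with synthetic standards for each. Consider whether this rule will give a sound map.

**When is a shared threshold risky?**

It is risky when modifications are inferred from reverse transcription errors. In archaeal tRNA OTTR-seq, G and C positions without known modifications are misread more than A and U, often significantly and above 5%, so each base's background needs checking.

**Does that apply here?**

No. The spectrometer measures fragment masses. Nothing is reverse transcribed, so there is no misincorporation to allow for.

**Which threshold should the group use?**

They should apply their single threshold to all four bases, as the standards support.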